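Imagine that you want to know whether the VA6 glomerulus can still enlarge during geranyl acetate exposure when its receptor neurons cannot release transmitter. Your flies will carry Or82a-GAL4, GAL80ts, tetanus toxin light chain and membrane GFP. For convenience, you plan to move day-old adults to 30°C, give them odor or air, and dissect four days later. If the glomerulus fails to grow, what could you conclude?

You could conclude very little until you had looked at the axons. You spared them during development, but this toxin can damage them in adults too, and an injured glomerulus tells you little about silencing. Your plan also combines young flies with strong warming, both of which seem to make matters worse. That is anecdotal, and nobody knows why age should matter.

So induce only as hard as you must to block output. Here is a workable, though unproven, way to begin. Grow the flies at 17°C and let the adults sit there for eight days, skipping the wait only if you are studying early adulthood. Then give your four days of odor or air at 27.5°C, with inactive-toxin flies alongside throughout.

Now show me two things. Show me, by imaging projection neurons, that transmission is blocked, and show me, by blind scoring, that the axons are whole. Plot raw volumes as well, because a shrunken baseline looks perfectly normal once you call it one hundred percent.

If only the active toxin causes damage, try older flies or less warmth and recheck the block. Once both checks pass, keep your schedule and interpret the growth.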